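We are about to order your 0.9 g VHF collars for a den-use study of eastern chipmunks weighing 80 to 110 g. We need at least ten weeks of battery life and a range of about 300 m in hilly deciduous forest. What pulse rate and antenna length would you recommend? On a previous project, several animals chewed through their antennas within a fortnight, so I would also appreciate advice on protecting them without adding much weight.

I would ask for about 20 to 25 pulses per minute and a 10 to 12 cm antenna. Slow pulses save battery and are fine for locating dens, but ten weeks is a stretch at 0.9 g, so get the minimum life confirmed before ordering. A collar of about 2 g is the safer choice, at only 2.5% of your lightest animal's weight.

A range of 300 m is plausible above ground, but expect much less from burrows or behind ridges. Test one collar underground and search from high ground.

For chewing, request nylon-coated stranded stainless steel, with heat-shrink at the base, exiting over the back. If that fails, routing most of the antenna inside the collar protects it better, at some cost in range.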